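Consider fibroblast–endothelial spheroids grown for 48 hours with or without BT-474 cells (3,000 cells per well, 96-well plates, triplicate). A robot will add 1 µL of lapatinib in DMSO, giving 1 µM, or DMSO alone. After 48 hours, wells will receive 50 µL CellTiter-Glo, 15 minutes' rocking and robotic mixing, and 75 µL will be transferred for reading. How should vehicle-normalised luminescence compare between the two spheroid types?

CellTiter-Glo reports ATP from the whole well, so the response depends on the share contributed by BT-474. These HER2-amplified cells are strongly inhibited by 1 µM lapatinib, while fibroblasts and endothelial cells are largely unaffected. Could uneven spheroids or robotic handling mimic that loss? Such scatter is typically around 10%, as a rough estimate, and vehicle wells receive the same DMSO, lysis and transfer, so it should not selectively lower treated wells. With BT-474 making up a substantial share, the drug effect should exceed triplicate noise. Fibroblast–endothelial spheroids should stay near 100% of vehicle, while those containing BT-474 should fall clearly lower, retaining signal from stromal and surviving tumour cells.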